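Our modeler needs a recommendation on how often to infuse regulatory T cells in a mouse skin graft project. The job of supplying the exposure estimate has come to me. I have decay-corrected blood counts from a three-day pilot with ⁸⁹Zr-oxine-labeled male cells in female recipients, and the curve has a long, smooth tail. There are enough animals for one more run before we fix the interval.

A quick fit to that tail could overstate cell exposure severalfold and space the infusions too far apart. Zirconium escaping from dying cells stays in circulation for a time, and I would be modeling it as T cells. A free-isotope arm could flag this, but would leave my samples just as contaminated.

The remaining run therefore needs deferoxamine to carry escaped metal out of the body. Each treated mouse gets 50 mg/kg into a leg muscle half an hour before infusion, then three doses a day, alternating legs, until sampling ends. I will amend the animal approval and retain an untreated group for comparison. The drug does not seem to strip living cells, though I should confirm that by incubating ours in drug and in buffer.

Support for this is still thin, so Y-chromosome qPCR will be my independent check. I will calculate %ID/g as 100 × donor cells per gram ÷ cells injected, then divide the area under the radioactivity curve by the qPCR area. Only a ratio near one, however good the correlation, justifies passing the curve on.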